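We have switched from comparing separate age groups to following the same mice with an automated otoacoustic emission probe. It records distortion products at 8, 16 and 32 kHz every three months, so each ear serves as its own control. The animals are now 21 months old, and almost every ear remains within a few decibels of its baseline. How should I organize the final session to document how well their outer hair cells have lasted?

Finish by collecting the recorded cochleae, along with young ones of the same strain. Repeated recordings improve precision, but even an unchanged emission can conceal the loss of half or more of the local outer hair cells.

Prepare whole mounts with phalloidin and myosin VI labeling, and count these cells per 100 micrometers from apex to base. Express each density as a percentage of the young mean at that position. Give particular attention to the 8 and 16 kHz places, because mice that hear well can lose apical cells first.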